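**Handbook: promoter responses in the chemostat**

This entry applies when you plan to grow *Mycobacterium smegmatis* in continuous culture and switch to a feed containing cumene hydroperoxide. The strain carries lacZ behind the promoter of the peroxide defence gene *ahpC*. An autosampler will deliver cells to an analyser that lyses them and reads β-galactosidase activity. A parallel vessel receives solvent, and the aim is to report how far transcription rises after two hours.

Dividing one vessel's reading by the other's risks making the response look too small. In this bacterium, *ahpC*-lacZ activity understates the mRNA rise caused by cumene hydroperoxide. The size of any gap in continuous culture needs measuring.

1. Incubate untreated cell extract with oxidant or solvent for two hours, and assay beside oxidant-only blanks. Lost activity rules out the analyser at that dose.
2. Collect RNA alongside the enzyme samples in at least three independent runs, because extracts cannot expose trouble making the enzyme.
3. Measure lacZ mRNA by quantitative RT-PCR. Use a reference transcript unaffected by treatment to correct for input, and controls without reverse transcriptase to detect DNA.
4. Subtract the reference threshold cycle from that of lacZ to get ΔCt. With near-perfect amplification, induction is 2^(ΔCt solvent − ΔCt treated).
5. Compare this with the fold change in background-subtracted activity per milligram of protein. Scatter must be small, or it could hide a gap that matters.

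Report the analyser's ratio only if activity survives in extract and matches mRNA. Otherwise, report mRNA.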